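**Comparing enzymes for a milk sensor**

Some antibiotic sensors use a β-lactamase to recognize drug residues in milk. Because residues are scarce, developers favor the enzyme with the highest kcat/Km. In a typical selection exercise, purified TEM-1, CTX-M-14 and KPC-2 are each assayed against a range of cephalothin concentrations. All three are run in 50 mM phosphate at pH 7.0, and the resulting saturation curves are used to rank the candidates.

A shared buffer does not guarantee a fair ranking. Phosphate competes at the KPC-2 active site with a Ki of approximately 7 mM, so 50 mM raises its Km and inhibitor IC50 values severalfold. CTX-M-14 (Ki about 40 mM) should lose about half its apparent efficiency, whereas TEM-1 is hardly affected. Each enzyme is thus handicapped differently, although all give convincing curves.

Begin instead with a pH 7.0 solution of 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Low concentration matters, since HEPES also inhibits CTX-M-14 (Ki about 60 mM).

Sensitivity cannot be safely inferred from a related enzyme, so test every candidate. Collect replicate curves across 10 to 100 mM buffer, keeping pH constant and compensating ionic strength with NaCl. For each enzyme, fit v = Vmax[S]/(Km(1 + [B]/Ki) + [S]) to the whole series, where [B] denotes buffer concentration. Rank the candidates at a concentration well beneath the lowest Ki.

Milk contains phosphate of its own, so also measure the finalists under sample conditions and report those constants as apparent.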